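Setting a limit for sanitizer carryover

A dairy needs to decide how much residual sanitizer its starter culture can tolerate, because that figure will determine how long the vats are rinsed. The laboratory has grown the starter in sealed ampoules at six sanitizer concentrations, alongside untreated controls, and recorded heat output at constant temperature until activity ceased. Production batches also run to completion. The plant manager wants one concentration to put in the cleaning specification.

Base the limit on the most sensitive metabolic phase, judged by both maximal rate and apparent nutrient affinity. A limit drawn from early growth can be too generous, since a residue may act later or shift these two properties so that they cancel.

Plot heat flow P against cumulative heat H and divide the curves at the transitions marked by peaks and shoulders. Keeping H cumulative, fit each segment to

P = r0·H·(H0 − H)/(H0 − H + Hf),

where r0 is maximal rate, H0 is heat at nutrient exhaustion, and Hf is the half-saturation constant. Omit transitions, stress tails and phases peaking before H0/2.

For matching phases, calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. Both equal 0.5 without sanitizer. Smaller x means weaker affinity, and smaller y means slower growth at the nutrient level that half-saturates the control.

Set the limit below the lowest concentration that displaces any phase beyond the scatter among controls, and name that phase. Evidence for this analysis is limited, so confirm the limit in a complete fermentation.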